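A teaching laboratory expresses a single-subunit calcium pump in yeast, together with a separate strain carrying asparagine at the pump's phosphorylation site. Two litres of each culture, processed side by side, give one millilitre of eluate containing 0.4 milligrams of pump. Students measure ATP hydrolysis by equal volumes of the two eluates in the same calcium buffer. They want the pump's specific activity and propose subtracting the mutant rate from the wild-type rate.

Begin with the sources of hydrolysis in an eluate. Let C be the pump concentration and k its specific activity. Contaminants that accompany the pump contribute aC, and those that purify independently contribute b. The rates per volume of eluate are then:

v(wild type) = kC + aC + b

v(mutant) = arC + b

Here r is the mutant's yield relative to wild type, and the mutant pump itself contributes nothing. Subtraction gives:

v(wild type) − v(mutant) = kC + aC(1 − r)

The last term matters when a mutation lowers expression. This happens in the flippase Drs2p–Cdc50p, where changing the phosphorylated aspartate depletes both subunits. With r small, contaminant activity could be credited to the pump, which is why the normally expressed dephosphorylation mutant E342Q is preferred there.

In this class, equal cultures supplied equal amounts of pump in equal volumes. Thus r is one and the extra term vanishes. The aspartate mutant is a suitable blank, and the students should subtract as proposed. Dividing the difference, expressed per millilitre of eluate, by 0.4 milligrams per millilitre gives k.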